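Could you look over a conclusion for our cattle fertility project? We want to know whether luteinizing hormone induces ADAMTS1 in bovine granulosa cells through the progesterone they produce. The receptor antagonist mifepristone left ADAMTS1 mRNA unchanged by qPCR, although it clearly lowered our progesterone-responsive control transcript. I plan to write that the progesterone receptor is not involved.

Such data arise either when the receptor is dispensable or when leftover signaling still saturates a gene that needs far less hormone than the control does. To distinguish these, titrate progesterone against both transcripts, keeping endogenous production low. Then find a nontoxic mifepristone dose that returns ADAMTS1 itself to near baseline against progesterone sufficient to induce it fully and cover what stimulated cells make. Repeat your experiment at that dose, including progesterone with and without antagonist. Until that control works, write that sufficient blockade was not demonstrated and a contribution remains possible.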